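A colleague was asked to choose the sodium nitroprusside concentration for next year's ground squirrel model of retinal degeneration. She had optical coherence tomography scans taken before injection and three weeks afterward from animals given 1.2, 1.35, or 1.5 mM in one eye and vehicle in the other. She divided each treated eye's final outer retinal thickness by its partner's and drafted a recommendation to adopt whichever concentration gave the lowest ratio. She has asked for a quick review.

This ranking could reject the most damaging concentration. Nitroprusside can injure the vehicle eye too, and equal damage on both sides gives a ratio of one. Recalculate every eye's loss as 1 − final thickness/preinjection thickness. At each concentration, subtract the mean loss of matched squirrels given only vehicle, doing so separately for treated and partner eyes. Until you have such animals, keep the choice provisional. Choose on the treated eye's loss, and weigh any injury to its partner, especially if next year's work requires one healthy eye.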